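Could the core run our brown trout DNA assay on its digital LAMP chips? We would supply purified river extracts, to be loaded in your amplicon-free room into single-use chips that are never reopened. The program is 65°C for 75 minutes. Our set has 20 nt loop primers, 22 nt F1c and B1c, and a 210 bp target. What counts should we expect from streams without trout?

Carryover is the usual worry, but clean loading and permanently sealed chips make it unlikely here. We are more interested in the segments that pair within one strand while having a length suited to joining two. A fold probably holds with fewer bases than a two-strand calculation suggests, and the remainder may simply give primers more ways to interact.

In your set these are the F1c and B1c stems of the inner primers. Any partition in which those primers generate their own product could be counted as a trout molecule, so an empty stream might appear occupied. We can't predict a count, and whether stem length affects background on these chips needs checking.

Trimming both stems to about 12-17 nt often improves speed or background at 65°C, with a different optimum for each set. Please send four FIP/BIP pairs, shortened at the 5′ ends to leave stems of about 17, 15-16, 14 and 12 nt, spanning Tm 57 to 40°C. Keep F2, B2 and the other primers as they are. We'll run each for 90 minutes with replicate positives and blanks, rank them by their worst blank, and break ties by speed. The winner then goes onto chips with about 20 negatives and a dilution series in river extract.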